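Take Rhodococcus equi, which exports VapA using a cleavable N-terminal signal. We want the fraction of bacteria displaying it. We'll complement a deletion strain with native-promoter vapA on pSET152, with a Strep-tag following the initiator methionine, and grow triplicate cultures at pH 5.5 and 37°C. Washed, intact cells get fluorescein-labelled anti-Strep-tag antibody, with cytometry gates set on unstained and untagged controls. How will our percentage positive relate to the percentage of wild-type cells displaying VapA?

Placing a tag directly after the initiator methionine works for proteins that keep their N-terminus, as many cytoplasmic proteins do. The method relies on the tag remaining attached to the protein being counted. VapA, however, is made as a precursor, and this construct reads methionine, Strep-tag, signal peptide, mature VapA. During export, signal peptidase cuts downstream of the tag. Mature VapA reaches the surface untagged, while the tag stays with the signal peptide at the cytoplasmic membrane and is degraded.

Incomplete cleavage is unlikely to rescue the measurement. The N-terminus of a signal peptide normally faces the cytoplasm, so any uncleaved precursor would hold its tag behind the membrane, cell wall and mycolic acid layer, beyond an antibody's reach. Staining would require substantial amounts of unprocessed protein to reach the exterior, which would itself misrepresent native VapA.

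The tag might also disturb targeting or folding. Eight extra residues ahead of the signal could reduce export, but they cannot affect the mature protein once removed, and the cells would stain negative whether export succeeded or failed. The acidic, warm culture conditions are appropriate for induction, and the unstained and untagged controls will look normal, but none of this establishes that a displaying cell can be detected.

The percentage positive will therefore be near zero, about the same as the untagged control, and will greatly underestimate wild-type display even if the complemented cells carry normal amounts of surface VapA. The tag should be moved into the mature protein, either at the C-terminus or a few residues after the cleavage site. Because it would then remain on VapA, its retention and effect on display should be checked with an anti-VapA antibody against wild-type and deletion strains. That antibody could also measure the wild-type fraction directly.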